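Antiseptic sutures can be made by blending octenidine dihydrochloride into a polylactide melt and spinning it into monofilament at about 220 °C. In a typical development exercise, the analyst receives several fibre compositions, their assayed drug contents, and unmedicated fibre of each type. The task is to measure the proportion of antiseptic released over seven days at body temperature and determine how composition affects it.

The significant detail is that the drug has passed through the melt. Such heat can render it sparingly soluble in water, though still antimicrobial. Loss of HCl is a possible but unconfirmed cause. In water, a freely releasing fibre and a retentive one may therefore both read near zero.

The medium must be sized for the processed drug. Heat a portion of powder to reproduce compounding and spinning, and establish its solubility at 37 °C in 2 wt% Tween 20. Immerse weighed fibres in 20 mL of this medium, increasing the volume wherever it falls below 3 × drug load / heated-drug solubility. Agitate at 100 rpm, sample from 1 to 168 hours, and correct for replaced aliquots. Assay at 280 nm against medium-matched standards and unmedicated fibre blanks.

Because experience with this procedure is slight, include water as a control, and add simulated wound fluid for a more realistic estimate of delivery. A large gain in Tween implicates the medium. Low release in both, with drug recoverable by extraction, implicates the polymer.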